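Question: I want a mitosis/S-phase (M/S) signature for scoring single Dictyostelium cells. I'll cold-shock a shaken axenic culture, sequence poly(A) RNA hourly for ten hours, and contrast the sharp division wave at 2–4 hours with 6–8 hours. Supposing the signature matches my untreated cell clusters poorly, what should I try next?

Best answer: Look at how the samples get their labels. You're naming them for a visible event that comes just after a harsh treatment. Recovering cells may not run their normal program, and transcripts often crest before the event they serve.

Here the first division shows little normal M/S expression, probably because of the chilling. Growth genes already peak at 3 hours, while your reference catches part of the real M/S peak. The signature could thus run backwards, scoring growing G2 cells as M/S.

Rebuild it from the approach to the second division. Drop 0–2 hours, and provisionally use 5–7 hours as M/S and 3 hours as the reference. These timings rest on little evidence, so bin genes by peak hour and let overlap with your untreated clusters' markers settle the windows. Then keep genes that peak in the M/S window and significantly exceed the reference.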